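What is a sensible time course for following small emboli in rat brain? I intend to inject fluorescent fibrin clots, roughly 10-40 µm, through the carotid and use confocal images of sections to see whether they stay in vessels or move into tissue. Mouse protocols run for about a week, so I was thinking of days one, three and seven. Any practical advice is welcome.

Best answer: Move your fibrin sampling to about one hour. In Wistar rats, clots like these are undetectable in vessels and parenchyma a day after a successful injection, although some reportedly last up to a week in mice. Your whole schedule could yield empty sections, which would prove neither clearance nor extravasation. Other strains and preparations may behave differently, so let a pilot decide whether later times are worthwhile.

1. Prepare 10,000 labelled clots per rat. Add polystyrene beads of another colour, as few as you can reliably find. They remain for a week and show whether delivery worked.

2. Temporarily ligate the external carotid and occipital arteries. Inject the common carotid through a 29 G needle, stop the bleeding and remove the ligatures.

3. Collect a few rats at 1 and 24 hours. Give fluorescent tomato lectin intravenously at 1 mg/kg five minutes before perfusion fixation, then stain sections for laminin.

4. Read the pilot. Missing beads mean the injection needs fixing. If only clots are missing at one hour, check their label and sample sooner. If clots vanish between the two times, stain for fibrin to detect label loss, and sample early. If they persist, extend the time course.

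5. In the main experiment, exclude rats with far fewer beads than expected for their dose, allowing for about one failed injection in five. Score particles as inside, leaving or outside vessels.

Your original schedule does suit beads. Give separate rats 25,000 beads of 15 µm plus 5,500 of 25 µm in 200 µl of PBS with 2% BSA, expecting barrier opening and swelling of that hemisphere. Nearly all should be inside vessels on day one, and about half leaving or outside by day seven. Do not transfer those proportions to fibrin.

If you cannot fit in the pilot, collect fibrin within the first hour and keep the week-long series for beads.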